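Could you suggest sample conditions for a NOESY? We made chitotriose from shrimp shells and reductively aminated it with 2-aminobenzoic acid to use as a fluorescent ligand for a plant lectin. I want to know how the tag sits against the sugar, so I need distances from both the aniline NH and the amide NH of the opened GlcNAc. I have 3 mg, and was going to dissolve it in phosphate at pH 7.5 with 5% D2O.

Titrate first, with pH 9.4 as your leading candidate. At 7.5, the aniline NH may still be broadened by acid-catalyzed exchange, while the amide can survive more base than generic rates predict. That candidate rests on one hyaluronan derivative, so test it on your chitotriose. Record 1D spectra at your NOESY temperature from pH 6 to about 10, stepping finely above 8.5, and choose the pH where the weaker linker NH looks best. Then compare proton and carbon shifts there and at pH 6. If they differ substantially, your structure may describe only the alkaline form.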